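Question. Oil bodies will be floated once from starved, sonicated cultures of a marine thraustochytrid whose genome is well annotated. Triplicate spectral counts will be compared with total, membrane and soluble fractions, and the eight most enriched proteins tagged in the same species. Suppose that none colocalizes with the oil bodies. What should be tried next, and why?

Model answer. A foreign host lacking binding partners is the usual worry, but these fusions are expressed in their own species.

More telling is that one score decided what was examined. Such a gate consistently shuts out true cases in which the scored property is weak. Likewise, demanding large currents would probably disqualify valid recordings from tiny immune cells with real proton channels.

Here the gate is enrichment, and coat proteins may lie among its rejects. Crude algal fractions can contain an abundant coat protein that is enriched over no control, although this remains a suspicion for thraustochytrids.

Confirm intact droplets by staining, and don't discard the preparation over a marker's ratio. Rank reproducibly detected proteins by length-normalised abundance, admitting the top 10% regardless of enrichment, induction or predicted anchors. Exclude obvious contaminants and tag the leaders, including several unenriched ones. Their colocalization with a neutral lipid stain would show that the first selection had excluded real residents.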